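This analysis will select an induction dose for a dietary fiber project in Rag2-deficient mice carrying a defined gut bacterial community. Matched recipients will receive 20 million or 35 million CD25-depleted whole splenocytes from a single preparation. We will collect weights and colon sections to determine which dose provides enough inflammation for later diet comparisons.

We will not assume that severity rises with dose. In specific pathogen-free C57BL/6 Rag2-deficient hosts, 20 million cause colitis and 40 million prevent it, with protection jointly requiring numerous conventional CD4 cells, B cells and residual CD25−Foxp3+ cells. Our community and intermediate dose may behave differently.

Because weight gain can mask disease, blinded histology at day 28, or earlier humane endpoints, will decide. If both groups lack colitis, we will check depletion and microbiota and test fewer cells. Definite, equal or worse colitis at 35 million will justify that dose. Otherwise, we will use 20 million.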